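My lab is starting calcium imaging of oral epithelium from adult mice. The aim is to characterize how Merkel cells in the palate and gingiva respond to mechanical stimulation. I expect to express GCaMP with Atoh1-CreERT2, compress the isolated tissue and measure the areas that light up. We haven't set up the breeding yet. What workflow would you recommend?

Change the breeding plan to VGLUT3-Cre with GCaMP6f. Although Atoh1-CreERT2 is reported to be selective in skin, the bulk of its oral label can lie outside Merkel cells. Other epithelial cells are also mechanically responsive, so measuring whatever lights up can yield genuine signals assigned to the wrong cells.

1. Validate the cross before recording. Immunostain whole mounts of each region for GFP and the Merkel marker keratin 8 (K8). Specificity equals double-positive cells over GFP-positive cells, and coverage equals double-positive cells over K8-positive cells. Work with areas when counting is impossible. Attribution depends on specificity.

2. Fix your inclusion rules. With VGLUT3-Cre, expect almost all labeled palatal cells to be Merkel cells. In gingiva that holds only within clusters, so omit scattered cells. Watch for labeled sensory nerve fibers.

3. Isolate the epithelium using dispase at room temperature, for 1–1.5 hours with palate or 2–3 hours with gingiva. Take the flat palate behind the rugae.

4. Mount the sheet with its basal face on a coverslip, add about 1 mm of 1.5–2% low-melting agarose and image from below.

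5. Advance a flat probe into the agarose for about one second, resting 45–90 seconds between increasing steps. Thresholds typically lie around 100–500 µm.

6. Apply 75 mM KCl to confirm viability. Nearly all Merkel cells should react, even if roughly four fifths were silent during compression. Co-expressed tdTomato helps you count silent cells, but check for bleed-through into green.

7. After registration, removal of defocused frames and background subtraction, calculate (F − F0)/F0, where F0 is prestimulus fluorescence. Use individual somata 9–12 µm across, excluding irregular patches and cells that remain elevated.

The Atoh1 concern has not been established across alleles, reporters or dosing schedules. If you have reason to keep that line, step 1 will tell you whether you can.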